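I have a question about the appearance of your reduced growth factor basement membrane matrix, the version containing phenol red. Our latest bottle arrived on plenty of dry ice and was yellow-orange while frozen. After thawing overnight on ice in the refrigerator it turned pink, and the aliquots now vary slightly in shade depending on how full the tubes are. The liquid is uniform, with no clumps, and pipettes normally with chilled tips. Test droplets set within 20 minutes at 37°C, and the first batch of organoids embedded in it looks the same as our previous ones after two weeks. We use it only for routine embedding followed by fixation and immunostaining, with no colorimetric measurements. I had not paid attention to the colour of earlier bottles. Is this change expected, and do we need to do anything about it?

Yes, this colour change is expected, and you do not need to do anything about it. Matrix containing phenol red commonly looks yellow or orange when frozen and returns to pink or red after thawing.

Phenol red is a pH indicator. Freezing and exposure to carbon dioxide from dry ice shift the bicarbonate buffer towards acidic, which turns it yellow. As the matrix thaws and the carbon dioxide escapes, the pink returns. Your aliquots differ slightly because tubes with more headspace lose more carbon dioxide, and a greater depth of liquid also looks darker. These differences even out once the gel equilibrates with medium in the incubator.

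A uniform liquid that sets within 20 minutes and supports normal organoid growth is behaving as it should, so you can use all the aliquots interchangeably. The phenol red washes out during fixation and staining and will not affect your imaging.

Continue to store the aliquots tightly capped at -20°C or below in a freezer without automatic defrost, thaw them on ice, and avoid repeated freezing and thawing. They may turn yellow again in the freezer, which is equally normal.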